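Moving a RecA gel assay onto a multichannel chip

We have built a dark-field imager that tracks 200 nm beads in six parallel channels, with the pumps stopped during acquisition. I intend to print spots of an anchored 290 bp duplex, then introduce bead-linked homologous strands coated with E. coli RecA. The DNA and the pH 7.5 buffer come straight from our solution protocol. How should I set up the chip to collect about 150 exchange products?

Best answer: Short, fully duplex targets on a surface rarely turn RecA encounters into stable tethers when no force is applied. At pH 7.5 they almost never do, even if they work in solution, so extra channels will not rescue the yield.

The decisive change is to leave both ends of the target single-stranded, which probably makes invasion easier.

1. Keep your 290-nucleotide strand, anchored at its 5′ end and complementary to the invader throughout. Shorten its partner to the central 210–220 nucleotides, exposing 35–40 at either end.
2. Produce all three strands by separate PCRs, with nested primers for the short partner. Put a 5′ phosphate on the primer for each strand you will discard, and remove those strands with lambda exonuclease.
3. Purify the strands on gels, anneal the two target strands, and purify the hybrid before printing. Any uncovered anchor strand could trap a bead by simple hybridization.
4. Couple beads to the invader's 5′ end. Assemble filaments beforehand at pH 7.5 using 2 µM RecA, 2 mM ATP and a regenerating system.
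5. Count visits lasting over 200 ms, then wash. Surviving tethers divided by visits is your efficiency, typically 10–20%. Accept as products only those that move like a full-duplex standard.
6. Divide your goal by encounters per field × efficiency × product fraction. Assuming 60 encounters per 15-minute field, 150 / (60 × 0.15 × 0.65) gives about 26 fields.
7. Reserve channels for no RecA, heterologous DNA and ADP, expecting a few percent at most. In another, put beads on the outgoing strand. Roughly two-thirds should detach over two hours, far more than in matched controls.

The supporting evidence is thin and the tail length is unoptimized, so recalculate from a pilot chip. Tails may also allow initiation by RecA-assisted annealing. If your question demands intact blunt duplex, work at pH 6.5 and triple the encounters.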